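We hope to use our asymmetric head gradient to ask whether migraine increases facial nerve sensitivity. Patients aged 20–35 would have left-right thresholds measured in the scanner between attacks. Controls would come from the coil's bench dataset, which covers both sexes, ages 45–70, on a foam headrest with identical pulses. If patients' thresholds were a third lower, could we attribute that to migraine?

In this design, diagnosis changes together with the test setting and the age of the subjects. When an outcome responds strongly to such accompanying differences, they can produce a convincing group effect with no contribution from the condition being studied.

Your controls are older, and their heads were probably farther footward, since foam doesn't fix depth and shoulders restrict inward error. Each would make the patients look hypersensitive. You might report a migraine marker that healthy young people share.

A gap that large can arise between bench and scanner on the face-stimulating left-right axis alone, even with supportive simulations and rough agreement on the other axes. This threshold grows particularly fast with age and with outward displacement, about 20 mT/m per centimeter in one coil, although their shares of the gap remain unknown.

Measure 20–30 age-matched controls in the scanner, using the patients' RF coil and insertion depth. Record everyone's glabella offset on localizers, and repeat at 2 and 4 cm footward to get your own slope. Then compare the groups at matched age and position, and divide any remaining gap by that slope to see whether a plausible displacement could still explain it.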